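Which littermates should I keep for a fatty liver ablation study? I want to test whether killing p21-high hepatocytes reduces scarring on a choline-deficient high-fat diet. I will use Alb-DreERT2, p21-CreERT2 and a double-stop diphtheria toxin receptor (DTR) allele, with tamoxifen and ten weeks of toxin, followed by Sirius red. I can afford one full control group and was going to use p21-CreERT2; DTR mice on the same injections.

Keep the Alb-DreERT2; DTR littermates instead, and give them both tamoxifen and toxin. With four weeks of CCl4 and those treatments, that genotype gets very mild zone 1 and 2 fibrosis without any Cre. Your proposed control would miss this, potentially masking some benefit, whereas these should account for it.

Ten weeks of diet could behave differently. Run a few carriers through the whole schedule first, half on toxin and half on vehicle, beside toxin-treated Dre-negative mice, and score blind by zone. Then spend your one full group on the toxin-treated carriers.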